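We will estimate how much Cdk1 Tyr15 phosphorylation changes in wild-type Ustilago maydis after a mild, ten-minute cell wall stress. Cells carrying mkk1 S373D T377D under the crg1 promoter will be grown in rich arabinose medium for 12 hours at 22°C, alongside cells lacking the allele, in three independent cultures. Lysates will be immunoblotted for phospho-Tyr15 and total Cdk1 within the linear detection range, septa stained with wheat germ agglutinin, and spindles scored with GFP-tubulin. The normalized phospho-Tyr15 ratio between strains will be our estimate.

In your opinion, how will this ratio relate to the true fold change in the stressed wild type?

The ratio will probably exaggerate the change in the stressed wild type, perhaps greatly, and cannot serve as an estimate of it.

No cells in this design experience the stress. Arabinose induces a phosphomimetic Mkk1 that drives the cell wall integrity pathway for hours, independently of its upstream controls. A mild ten-minute stress gives a brief, probably partial activation of the native kinase.

That difference matters because Tyr15 phosphorylation tracks cell cycle position. Twelve hours spans several divisions, enough to redistribute the population across the cycle and alter the abundance of Cdk1 regulators. Ten minutes is a small fraction of one cycle and captures mainly immediate changes in Wee1 and Cdc25 activity. Real stress may also engage other pathways, so even the direction could differ. Linear detection and replication make the strain comparison reliable, and septa and spindles help explain it, but none converts it to the acute response.

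Instead, split wild-type cultures, apply the stress or a mock treatment for ten minutes, harvest rapidly into TCA, and compare phospho-Tyr15 normalized to total Cdk1.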